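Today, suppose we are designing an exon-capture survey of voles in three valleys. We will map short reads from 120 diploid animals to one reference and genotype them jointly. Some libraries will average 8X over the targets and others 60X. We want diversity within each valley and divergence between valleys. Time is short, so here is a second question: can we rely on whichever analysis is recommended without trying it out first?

The customary move is to retain only positions genotyped in nearly every animal, but that can throw away the variation we came to measure. In haploid fruit flies called one at a time, positions with gaps are disproportionately variable. Demanding a call from everyone in a large panel removes most variation and draws genomes toward the reference, even as the depth trend improves.

What can you take on trust? The arithmetic carries over: mask each animal for quality, then divide each pair's differences, averaged over allele comparisons, by the positions called in both, including invariant ones. So does the warning that a flatter trend cannot certify a filter.

Whether jointly called diploids suffer the same loss is unestablished, and no depth cutoff can simply be borrowed from flies. Those parts need a run on your data. Graph within-valley distance and distance to the reference against depth, filtered and unfiltered.

Then decide. If filtering reduces diversity per site or moves voles toward the reference, abandon it. If unfiltered distances rise with depth, retain the animals beyond the bend and graph again. If you see neither, keep the customary analysis.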